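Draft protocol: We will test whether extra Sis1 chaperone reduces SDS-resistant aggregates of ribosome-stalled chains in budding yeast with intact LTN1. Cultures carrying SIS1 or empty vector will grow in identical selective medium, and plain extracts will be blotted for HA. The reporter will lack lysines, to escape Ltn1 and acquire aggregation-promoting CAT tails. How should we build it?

Comments: Plasmid selection could affect growth, but the matched vector and medium cover that.

The riskier step is replacing every residue of one kind, since residues often serve several purposes. Removing phosphorylation sites, for example, can weaken partner binding, probably by disturbing neighbouring contacts.

Here, the carrier could lose stability along with its ubiquitylation sites, leaving Sis1 no signal to reduce. Lysine-free GFP accumulates poorly, possibly through misfolding. Stalled at rare arginine codons, it acquires tails but shows no aggregates in plain extracts.

1. Use the HA-tagged Protein A ZZ domain, replacing all lysines with arginines and keeping junctions lysine-free.
2. Add a hammerhead ribozyme and in-frame GFP, with no intervening stop. This pairing aggregates conspicuously, though each part's contribution is unknown.
3. Check that stop-codon controls with and without lysines give similar bands.
4. Confirm aggregates in empty-vector cells before testing Sis1.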